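What does a measurement include besides its target? A simulation may count calcium ions at the depth of a membrane's lipid headgroups, but that tally includes ions that touch only water. Models with very different binding can then look alike until direct contacts with lipid are counted.

A lymph node ground up for culture includes its outer capsule and attached vessels. Bacteria stranded there yield colonies just as those inside the immune tissue do, and microscopy must tell them apart. The shared problem is one of logic: the region sampled is broader than the state being claimed.

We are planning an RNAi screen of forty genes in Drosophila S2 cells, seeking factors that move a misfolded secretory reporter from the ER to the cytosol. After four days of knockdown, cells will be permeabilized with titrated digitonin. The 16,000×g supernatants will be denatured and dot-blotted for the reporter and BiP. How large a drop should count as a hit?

No threshold helps if the sample is broader than the cytosol. This one probably includes small transport vesicles, the equivalent of the node's capsule, and denaturation makes their cargo indistinguishable from free reporter. A knockdown that reduces vesicle budding could score as a hit, while a real hit could be masked.

Such vesicles remain in 293T supernatants even when BiP stays entirely in the pellet. Their contribution in fly cells needs measuring, so begin by treating the signal as an upper bound on free reporter extracted.

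1. Spin pilot supernatants at 100,000×g for 30 minutes at 4°C, keeping both fractions.
2. Track a vesicle marker, such as the fly counterpart of ERGIC-53, which should sediment.
3. Before denaturing, test both supernatants with trypsin, with and without Triton X-100. Free reporter should be digested in either case.
4. Screen cleared supernatants, and set the threshold from the variation among cleared controls.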